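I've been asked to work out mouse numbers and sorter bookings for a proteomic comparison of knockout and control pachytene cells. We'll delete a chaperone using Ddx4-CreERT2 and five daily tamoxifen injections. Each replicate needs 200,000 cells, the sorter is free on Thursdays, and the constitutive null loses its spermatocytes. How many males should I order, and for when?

Any estimate assumes a steady supply of something that we switch on. But induced states can fade while the experiment runs, so yield depends on when I look. I remember that staining monkey blood cells for interferon can miss a brief response altogether if secretion is blocked after the burst.

My burst is the period when spermatocytes lack the chaperone but are still alive. If I book past it, I'll get few cells, mostly escapers, and pooling more mice will only buy a nearly wild-type proteome.

Protein can disappear from these nondividing cells in days, and they may then die unreplaced, so the order must wait for a pilot. I'll examine days 0, 2, 4, 6 and 8 after dosing, multiplying pachytene cells per tubule by their negative fraction to compare usable yields. I'll pick the earliest day with mostly negative cells and counts near those of injected controls. A trial sort then will set the mouse numbers, and I'll schedule injections backwards from Thursday.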